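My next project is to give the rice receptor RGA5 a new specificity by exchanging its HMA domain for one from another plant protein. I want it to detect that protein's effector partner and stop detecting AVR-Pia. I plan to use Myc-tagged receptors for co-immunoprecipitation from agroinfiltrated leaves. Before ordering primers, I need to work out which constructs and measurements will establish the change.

My instinct is to look for the AVR-Pia band to vanish. But AVR-Pia associates with RGA5 even without the HMA domain, and that association triggers no response. A pull-down samples the whole receptor and anything attached to it. Whether my chimera will keep the band needs checking, but I can't make its loss the definition of success.

First, I'll order primers for RGA5 without its HMA domain now, so that this construct is on the very first blot.

Second, I'll pair each effector with four Myc-tagged baits: native RGA5, the chimera, the deletion and an unrelated protein. I'll blot the inputs and match them before comparing eluates.

Third, I'll read the AVR-Pia lanes. Signal with the unrelated protein means background sticking. If that lane is clear and the deletion brings down about as much as the chimera, the remainder of RGA5 is sufficient. If the chimera brings down more, the new domain may contribute, or my deletion may be misfolded.

Fourth comes the deciding experiment, cell death with the partner NLR RGA4. I'll test both the native receptor and the chimera with AVR-Pia, with the new effector and with no effector. Native RGA5 must respond to AVR-Pia, or a negative with the chimera tells me nothing. The no-effector patches matter especially here, because RGA4 causes cell death unless RGA5 restrains it. If those patches die, I need a quiet receptor pair before I can score recognition.

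Fifth, I'll purify the replacement domain and measure its binding to each effector, to read beside the leaf scores.

If the chimera is quiet alone, responds to the new effector and ignores AVR-Pia, I'll record a switch even with AVR-Pia in the eluate, and move on to a separate test of disease resistance.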